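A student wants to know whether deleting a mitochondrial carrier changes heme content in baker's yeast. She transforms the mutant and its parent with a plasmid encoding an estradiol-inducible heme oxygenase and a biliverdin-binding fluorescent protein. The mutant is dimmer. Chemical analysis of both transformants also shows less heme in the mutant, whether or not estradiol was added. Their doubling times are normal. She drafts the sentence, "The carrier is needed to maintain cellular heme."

**1. What do her measurements establish?**

They show that the mutant has less heme when both strains carry the sensor. Omitting estradiol does not remove the construct, and a leaky promoter may supply enough heme-consuming enzyme to disturb the strains unequally. The chemical assay measures those same cells, and normal growth does not guarantee normal heme. The deletion alone might even raise heme.

**2. Which experiment would test her sentence?**

She should grow both genotypes with induced sensor, uninduced sensor and empty vector, matching medium, heme supply and harvest time. She should measure heme per biomass chemically and calculate R = mutant / parent for each condition. Only the empty-vector R estimates the deletion's own effect. Pyridine hemochrome and porphyrin fluorescence, with an unheated blank subtracted, should agree before she trusts it.

**3. How can she tell whether the construct matters?**

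She should calculate log(R with sensor) − log(R with empty vector), with a confidence interval from independent cultures. An interval excluding zero indicates dependence on the construct. Evidence for reversal is thin and bacterial, so yeast needs this direct check.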